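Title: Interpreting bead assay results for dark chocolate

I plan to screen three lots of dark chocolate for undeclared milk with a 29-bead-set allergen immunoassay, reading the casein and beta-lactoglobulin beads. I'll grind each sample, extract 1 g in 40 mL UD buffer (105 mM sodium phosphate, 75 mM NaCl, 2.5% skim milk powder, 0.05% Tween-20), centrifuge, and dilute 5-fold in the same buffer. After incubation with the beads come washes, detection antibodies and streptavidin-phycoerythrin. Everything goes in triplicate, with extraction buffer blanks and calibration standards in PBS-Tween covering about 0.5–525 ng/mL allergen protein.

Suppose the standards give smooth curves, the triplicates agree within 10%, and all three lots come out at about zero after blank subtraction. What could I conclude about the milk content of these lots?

You could conclude nothing about their milk content, because your buffer contains the very thing you are measuring.

Skim milk powder is about one-third protein, so 2.5% supplies roughly 9 mg/mL of milk protein, over 10,000 times your top standard. That will swamp the casein and beta-lactoglobulin beads in samples and blanks alike. Subtracting one from the other gives about zero whether or not the chocolate contains milk. The standards look good because they are in PBS-Tween, and close triplicates show only that the swamping is reproducible.

Repeat with a milk-free buffer, such as PBS-Tween, for extraction, dilution and blanks. Include milk-free chocolate spiked with a known amount of milk to check recovery.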